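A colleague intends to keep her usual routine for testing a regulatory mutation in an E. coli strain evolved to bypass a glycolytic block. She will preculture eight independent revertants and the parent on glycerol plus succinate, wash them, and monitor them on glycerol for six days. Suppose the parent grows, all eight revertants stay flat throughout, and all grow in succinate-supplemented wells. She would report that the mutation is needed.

Her conclusion would be supported. Preculturing with the test substrate causes trouble when some revertant cultures escape through new mutations and make a needed allele seem unnecessary, as happens with serA in one evolved Δeno background. Here, every independent revertant stays flat for the entire assay, so there is no escape to remove. The growing parent shows that the medium works, and the supplemented wells show that the revertants are alive. She should keep her usual preculture and report the result as evidence of necessity.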